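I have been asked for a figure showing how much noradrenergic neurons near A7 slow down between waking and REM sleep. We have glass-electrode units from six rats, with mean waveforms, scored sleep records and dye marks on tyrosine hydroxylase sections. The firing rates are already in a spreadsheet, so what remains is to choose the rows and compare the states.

Each waveform is the voltage produced by a nearby cell's spike currents, seen through our electrode and filter. In ordinary cells, the phases lengthen together. In noradrenergic-type cells, the first phase is unremarkable but the trough lags, often with no notch. If I choose rows by width, I could mix in ordinary cells that fire through REM and understate the slowing. Demanding notches would discard good cells.

So I need to classify before averaging rates. On identically filtered, upright spikes, I will measure from onset to the post-peak zero crossing, D2, and from onset to the next trough, D3. My candidates are those with D3/D2 above about 1.7. That value is provisional and assumes a 0.3–3 kHz band, so I will adjust it to the gap in our histogram while the rates stay hidden. Without a gap, I will not force two groups.

Only candidates marked among tyrosine hydroxylase-positive neurons go into the figure. REM silence cannot be a criterion, since it is my outcome. Afterward, I will reassign borderline cells and see whether the slowing holds.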